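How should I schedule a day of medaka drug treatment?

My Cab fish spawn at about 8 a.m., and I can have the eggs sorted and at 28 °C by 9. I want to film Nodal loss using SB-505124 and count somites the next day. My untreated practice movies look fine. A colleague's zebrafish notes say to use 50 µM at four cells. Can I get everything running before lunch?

Wait until your eggs are blastulae, around 2–4 p.m., and use just 7.5 µM. Confirm stages 10–11 under the microscope, add 0.75 µL of 10 mM stock per mL before gastrulation, and leave it there.

Your colleague's timing suits zebrafish, but medaka treated that young reportedly disintegrate, so a morning dose would probably leave nothing to count. Afternoon dosing should give intact embryos with missing somites, badly disrupted nervous systems and often cyclopia. How often early treatment destroys embryos is undocumented, so track losses alongside solvent controls.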